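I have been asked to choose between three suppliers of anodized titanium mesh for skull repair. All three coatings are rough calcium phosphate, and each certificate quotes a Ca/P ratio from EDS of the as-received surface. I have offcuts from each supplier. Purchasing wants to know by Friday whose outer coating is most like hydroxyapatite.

Those certificates cannot settle it. On rough coatings, top-down readings can sit up to about 0.5 above section readings, by different amounts, so I could choose the wrong supplier. I need flat geometry and a known depth.

I will polish cross-sections and run three line scans across each. For every scan, I will divide average calcium by average phosphorus, in atomic percent, over the outer 2 µm, excluding holes, resin and underlying titania. The case for sections rests on limited agreement with diffraction, so I will save offcuts for that check.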